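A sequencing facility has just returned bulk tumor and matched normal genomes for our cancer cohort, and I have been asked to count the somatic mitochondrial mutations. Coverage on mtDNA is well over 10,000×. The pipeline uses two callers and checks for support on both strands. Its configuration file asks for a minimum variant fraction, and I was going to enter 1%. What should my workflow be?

Enter 1% to collect candidates, but use 5% as your default for counting. Systematic artifacts can pass every safeguard you list, however deep the coverage. Several calls per tumor bunched just above 1% would suggest overcounting.

Start with variants that both callers report above 5%, with under 1% in the normal and at least two reads per strand. Leave out positions 513–525 and 3105–3109. Graph their substitution types by strand and neighboring bases. You should mostly see C>T on the heavy strand and T>C on the light, except in the control region, which reverses the bias and needs its own graph.

Then graph the 3–5%, 2–3% and 1–2% candidates in turn. Move your cutoff down only while each group keeps the original pattern. Stop when strand bias weakens or transversions rise, with T>G the main one to watch. If there are too few calls to judge, remain at 5%.

State the cutoff beside your count, and list abnormal groups as unresolved. They may include real mutations, which independent, error-corrected libraries could confirm.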